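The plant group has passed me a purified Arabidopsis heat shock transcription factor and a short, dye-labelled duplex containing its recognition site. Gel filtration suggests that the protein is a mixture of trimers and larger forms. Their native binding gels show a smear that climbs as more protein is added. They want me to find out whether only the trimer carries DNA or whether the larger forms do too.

I should try gentle glutaraldehyde fixation followed by cold SDS-PAGE, and look for the DNA label in the protein bands. The native smear cannot give sizes, and protein stain cannot show occupancy. Poor reaction between glutaraldehyde and duplex DNA is no reason to dismiss this, because fixed p53 oligomers keep short duplexes under these conditions.

That evidence extends only to human and mouse p53, so my first gel must compare fixed mixture, unfixed mixture and probe alone. I will bind for 15 minutes at 25°C, then fix for 20 minutes across 0.01–0.5% fresh glutaraldehyde, seeking a low dose that preserves the trimer. The samples will go unheated onto a 4–12% SDS gel at 4°C. I will scan, stain and overlay.

If dye follows the oligomers only after fixation, I can read off which sizes carry DNA, then check with nonspecific competitor and a binding-defective mutant. If none follows, this protein may simply lose its probe in SDS, and I cannot conclude that it never bound. Either way, I will not report affinities.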